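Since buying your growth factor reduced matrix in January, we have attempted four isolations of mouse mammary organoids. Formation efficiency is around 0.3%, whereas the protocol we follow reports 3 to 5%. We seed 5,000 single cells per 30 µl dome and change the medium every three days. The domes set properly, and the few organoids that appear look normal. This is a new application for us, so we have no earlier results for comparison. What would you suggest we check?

We would first check whether your starting cells match those in the protocol. Efficiencies of 3 to 5% may refer to sorted epithelial cells or passaged organoids, whereas fresh gland digests contain many stromal and immune cells. Your seeding density and feeding schedule are reasonable.

The likeliest causes, in order, are:

1. Low epithelial content. Enrich ductal fragments with three or four brief spins, about 10 seconds at 500 g, before making single cells. EpCAM and CD49f staining will show what proportion is epithelial.
2. Dissociation damage. Limit trypsin to about 2 to 5 minutes, include DNase I, and aim for over 80% viability. Seed by live count, with 10 µM Y-27632 for the first three days.
3. Weak growth factors. Prepare medium from fresh aliquots, particularly any neuregulin, FGF or R-spondin.
4. Matrix differences. Normal gelling and morphology make a fault less likely, but check whether the protocol uses standard matrix, and match its protein concentration.

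The quickest test is to split your next preparation into intact fragments and single cells. If only fragments grow well, focus on dissociation and epithelial content. If both struggle, compare fresh medium and a second matrix lot separately, and send us the results with your lot number.

If you do not need clonal organoids, establishing cultures from fragments is the most dependable route.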